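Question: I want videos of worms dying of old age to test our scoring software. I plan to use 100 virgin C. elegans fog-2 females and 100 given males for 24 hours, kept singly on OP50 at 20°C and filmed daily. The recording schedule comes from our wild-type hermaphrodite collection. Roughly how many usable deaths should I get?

Best answer: If you're extrapolating from that collection, you're crossing between biological classes, and your estimate will resemble the old class too closely. Cholesterol researchers do this when they expect the transporter ABCA1 to contribute as much with mouse serum as with human serum, and overshoot severalfold. Your hermaphrodites would predict about 185 usable videos, possibly double what you'll get.

Count on 80–90. Virgins hardly ever dry on the wall, but more than half can rupture at the vulva, perhaps because of retained oocytes, though that's untested. A day with males mostly stops rupture, but internal hatching can then take half. Other labs get mixed results, so follow a first batch to the end and label every loss. Until then, start about 2.5 females for each death you need.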